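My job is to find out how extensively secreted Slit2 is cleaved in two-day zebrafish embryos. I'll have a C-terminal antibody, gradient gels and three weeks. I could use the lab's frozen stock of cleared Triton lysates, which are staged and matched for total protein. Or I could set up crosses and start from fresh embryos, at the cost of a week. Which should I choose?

The frozen samples are what remained after the insoluble material was thrown out. For a protein that lives outside cells, that could be a biased selection, since a cut may leave one piece attached to the surrounding meshwork while other forms dissolve. If my antibody's piece stayed behind, I'd see mostly intact Slit2 and report too little cleavage, with no pellet to go back to.

I don't know that this happens in fish. Even for fly Slit, labs get different results without knowing why. The C-terminal fragment is sometimes plain at about 80 kDa, and sometimes barely seen until collagenase uncovers it at about 40 kDa. Matrix binding is only one interpretation.

Still, a missing C-terminal band couldn't tell me the extent of cleavage, so I'll take fresh embryos and check. I'll order an N-terminal antibody and image whole lanes, since the fly sizes may not carry over. Beside the ordinary lysate I'll run its pellet, extracted in hot SDS. If the fragment is missing from the lysate, I'll also dissociate embryos gently, blot the medium, and incubate washed cells with and without roughly 1 mg/mL collagenase for 20 minutes. Before reading any new band as retained fragment, I'll test whether the enzyme makes it from soluble full-length protein.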